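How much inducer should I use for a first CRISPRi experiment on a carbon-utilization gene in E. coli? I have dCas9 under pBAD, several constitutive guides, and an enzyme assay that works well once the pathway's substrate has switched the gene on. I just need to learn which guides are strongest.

Use no arabinose to begin with. The customary 0.2% can shut down a catabolite-sensitive gene regardless of the guide, and even a matched control then leaves too little signal for ranking. Promoter leak alone can provide enough dCas9 for around 100-fold repression.

That figure comes from gusA and depends on construct, strain, and medium, so check yours. Assay no-guide cells with and without substrate, and your guides with substrate. If good guides cancel most of the induction, screen that way. Otherwise, increase arabinose from trace amounts, stopping before control activity falls.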